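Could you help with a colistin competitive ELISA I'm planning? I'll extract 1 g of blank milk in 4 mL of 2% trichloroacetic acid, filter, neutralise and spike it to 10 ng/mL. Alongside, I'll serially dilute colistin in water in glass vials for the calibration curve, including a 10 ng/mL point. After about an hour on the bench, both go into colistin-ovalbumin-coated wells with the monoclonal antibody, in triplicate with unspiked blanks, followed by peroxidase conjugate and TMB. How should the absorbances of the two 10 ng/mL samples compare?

Let's start with what a dilution series in water assumes. It was devised for analytes that stay dissolved, so that we transfer everything we put in. Does colistin behave that way? It has about five positive charges and a fatty tail, while glass is negatively charged. In pure water, nothing competes for that surface.

Could the loss be big enough to matter? A millilitre at 10 ng/mL holds only 10 ng and touches several square centimetres of glass. Binding roughly 1 ng per square centimetre, far below a monolayer, would remove around half. We also lose some at every serial transfer, then allow an hour for more to stick.

Our milk extract is better protected. Neutralisation leaves roughly 0.1 M salt, alongside calcium and acid-soluble peptides that compete for surfaces. We spike after filtering, so extraction losses don't count. That matrix could itself weaken antibody binding, but this would usually lower the extract's absorbance and widen the gap. The unspiked extract, compared with the water blank, will show how much.

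So we should expect the water standard to give the higher absorbance, probably by a clear margin, because less colistin remains to keep antibody off the coated well. Read against that depleted curve, the milk spike will appear to exceed 10 ng/mL, giving an apparent recovery above 100%. To fix this, we should prepare fresh standards in neutralised blank milk extract in low-binding polypropylene, with few transfers and BSA-containing buffer for intermediate dilutions. The two 10 ng/mL samples should then agree.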